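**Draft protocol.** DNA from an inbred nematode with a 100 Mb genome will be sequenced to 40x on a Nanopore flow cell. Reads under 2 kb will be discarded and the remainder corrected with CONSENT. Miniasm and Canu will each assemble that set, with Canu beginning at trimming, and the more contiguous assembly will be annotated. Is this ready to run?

**Comments.** The draft treats a built-in step and an external one as interchangeable. Tools with the same purpose can leave different defects, which subsequent steps may not tolerate. Here Canu might reject imperfect CONSENT reads and lose the contest unfairly.

With noisy PacBio data at this scale, the exchange can reduce NGA50 about 13- to 30-fold and forfeit a third of the assembly, even where miniasm succeeds. The mechanism is unproven, and for Nanopore the effect itself is only a suspicion, so amend the protocol to check:

1. Give Canu raw reads by default, running the drafted route once for comparison.
2. Add miniasm on raw reads with polishing, because correction can also fragment its assemblies.
3. Use the real worm reads, since small or simulated benchmarks can disguise the problem.
4. Compare contiguity and base accuracy, and check total length and length in contigs over 50 kb against 100 Mb.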